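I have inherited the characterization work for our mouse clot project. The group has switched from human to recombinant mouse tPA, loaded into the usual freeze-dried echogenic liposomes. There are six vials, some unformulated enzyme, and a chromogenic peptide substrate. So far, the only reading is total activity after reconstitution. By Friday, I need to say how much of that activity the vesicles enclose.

Simply lysing them could mislead me, since enclosed enzyme may already be cleaving the peptide. I'll preincubate intact vesicles with a fourfold molar excess of active PAI-1, which should reach only exposed tPA, and divide the surviving rate by the untreated rate. That leftover is my enclosed fraction, provided Triton before PAI-1 nearly erases it and free mouse tPA is shut down.

Experience elsewhere is mixed, and my material is different, so I'll check whether lysis raises activity beyond Triton's effect on free enzyme. If it does, my ratio reads low.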